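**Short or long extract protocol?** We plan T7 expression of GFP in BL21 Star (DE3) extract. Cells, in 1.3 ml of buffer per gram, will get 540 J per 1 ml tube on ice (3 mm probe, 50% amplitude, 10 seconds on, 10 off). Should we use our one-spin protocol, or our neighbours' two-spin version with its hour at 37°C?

**Best answer:** People usually worry about cooking the sample, but your ice and rest intervals address that.

What I'd check is how hard you're driving the lysis, since any such step can overshoot and give less of what you want. At around 1,070 J/ml, this strain's extract loses activity, perhaps because interfering material is released. The warm hour, known as run-off, and the second spin then win some back, even for T7 expression.

That reversal needs excess energy. Your 540 J in 1 ml is the optimum for exactly this setup, and there BL21 Star does well without run-off. Take the short protocol. Add DTT to 3 mM, spin at 12,000 × g for 10 minutes at 4°C, and flash-freeze the supernatant.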